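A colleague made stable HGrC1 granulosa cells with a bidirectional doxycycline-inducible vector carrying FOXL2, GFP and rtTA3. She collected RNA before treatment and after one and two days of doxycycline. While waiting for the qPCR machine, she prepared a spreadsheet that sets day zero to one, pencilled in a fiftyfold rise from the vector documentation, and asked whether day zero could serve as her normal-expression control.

Day zero is probably already overexpressing FOXL2. HGrC1 was immortalized with a Tet-Off system and retains tTA, which activates her promoter in the absence of doxycycline. Treatment releases tTA and lets rtTA3 take over, so a ratio near one is more plausible than fifty. Continuous expression from such vectors has been reported in this line, although the flat drug response is an inference she should check.

Her spreadsheet would hide the high baseline. She should first look at untreated GFP and compare untreated ΔCt (FOXL2 Ct minus reference Ct) with that of parental cells. After adding untreated wells for each harvest, she can calculate induction as 2^(untreated ΔCt − treated ΔCt). A Tet-responsive reporter without rtTA will confirm the cause if it is bright in parental cells and dims with doxycycline. She should also check parental growth under the drug, which may turn down immortalizing genes.

For sustained overexpression, she can treat the vector as constitutive and compare several clones with identically selected GFP-only controls.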